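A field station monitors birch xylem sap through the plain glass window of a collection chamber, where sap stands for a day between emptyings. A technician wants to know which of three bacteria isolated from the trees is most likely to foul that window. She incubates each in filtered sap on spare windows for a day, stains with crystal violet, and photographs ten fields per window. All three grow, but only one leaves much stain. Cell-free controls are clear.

Stain marks cells that grew, attached and survived washing, so coverage depends on both liquid and surface. It follows that bare glass can underestimate biofilm when it stands in for a cellulose-rich vessel wall, and a cellulose-based coating is then worth testing. Here, however, the glass window is itself the surface of interest, so weak attachment is a relevant result. For each field, calculate coverage = stained area / total area. Average the fields within each window, repeat with independent cultures, and rank the isolates by mean coverage on the uncoated windows.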